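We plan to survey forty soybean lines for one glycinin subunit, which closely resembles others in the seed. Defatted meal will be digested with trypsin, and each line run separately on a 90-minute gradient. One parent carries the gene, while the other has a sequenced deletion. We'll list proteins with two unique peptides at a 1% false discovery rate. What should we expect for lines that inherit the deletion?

You are asking a handful of identifications to decide whether one of several similar proteins is there at all. In such families, a sample can yield peptides supposedly unique to a member it cannot make. Carryover or misassigned spectra from relatives may be responsible, though neither is proven, and a 1% false discovery rate doesn't exclude them.

Your meal is rich in related subunits, so I suspect that some deletion lines will be listed as carriers. Some labs see no such background, however. Run the deletion parent among the others to find out whether you do.

Then judge each line by both coverage and abundance. Keep peptides exclusive to your subunit, and take the residues they cover in any sample as the scorable region. Plot each line's percentage coverage of that region against its mean count for non-overlapping exclusive peptides. If two groups form, put the cutoffs between them, and confirm a few calls by sequencing. Nearly complete, strong signal means present. Patchy, trace signal means probably absent, even with several unique peptides.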